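An antibody with mouse binding regions, delivered to a macaque by gene therapy, can keep its target cells depleted for months. Experience with HIV antibodies suggests that the immune system should remove it within weeks. But those antibodies are unusually heavily mutated, which may be why they make poor guides.

The difficulty is a general one. An expectation formed on one group silently assumes that newcomers share whichever property produced it.

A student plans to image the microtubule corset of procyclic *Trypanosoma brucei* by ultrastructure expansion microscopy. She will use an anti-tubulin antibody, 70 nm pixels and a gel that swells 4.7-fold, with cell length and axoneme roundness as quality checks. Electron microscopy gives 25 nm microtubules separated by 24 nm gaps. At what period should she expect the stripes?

The tempting sum is about 50 nm times 4.7, or 235 nm. It takes the behaviour of one set of objects as the forecast for another, and such forecasts err toward the familiar set. Gel and axonemes are her HIV antibodies, and the corset is the newcomer. Searching only near 235 nm, she could overlook the real peak and blame her staining.

The analogy cannot supply the right number, which has to be observed. She should expect about 300 nm, an apparent sixfold expansion, even with all her checks indicating about 4.7. Structures within one cell probably expand differently according to their composition.

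Because that figure rests on limited evidence, she should search 190–470 nm in Fourier transforms of about ten flat patches, confirm that the strongest band regenerates the stripes, and only then centre a narrower window on her own mean.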